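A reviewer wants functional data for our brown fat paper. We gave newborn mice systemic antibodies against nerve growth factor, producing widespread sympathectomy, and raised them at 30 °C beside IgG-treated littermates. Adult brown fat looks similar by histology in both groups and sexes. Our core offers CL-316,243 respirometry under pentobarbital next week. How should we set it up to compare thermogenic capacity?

Systemic antibody treatment also removed sympathetic support for the circulation, so ask the core to omit pentobarbital. Anesthesia can sharply blunt the CL response in sympathectomized mice whose fat is normal. Inadequate oxygen delivery is the likely, though unproven, reason.

Acclimate weighed, awake mice individually at 33 °C for about 90 minutes. Inject saline to gauge handling effects, wait one pilot-determined settling interval, then give CL at 1 mg/kg subcutaneously. Record for three hours. Subtract settled baseline expenditure from the mean over roughly 40–180 minutes, avoiding injection spikes. Model this rise as `treatment * sex + body mass`, compare treatments within sex, and check activity.

Before reporting defective fat, measure respiration in collagenase-digested tissue at baseline and after sequential CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Pair the groups and swap chambers on repeats. Give the reviewer basal and basal-normalized rates, depot mass, UCP1, and respiratory chain proteins. Normal tissue findings would place any whole-animal shortfall outside brown fat.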